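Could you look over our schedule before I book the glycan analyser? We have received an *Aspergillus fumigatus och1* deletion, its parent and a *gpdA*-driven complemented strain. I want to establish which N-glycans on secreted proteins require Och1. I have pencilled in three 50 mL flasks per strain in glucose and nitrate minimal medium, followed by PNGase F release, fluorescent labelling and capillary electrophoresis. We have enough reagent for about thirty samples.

Add a matching set of Sabouraud cultures before you book. In minimal medium, the parent makes no detectable Och1-dependent glycans, so your schedule could make the deletion look silent. In Sabouraud it makes extra glycans, probably because the gene's expression depends on the medium.

1. Prepare one batch containing 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6.
2. Incubate both sets for three days at 37 °C, with an uninoculated flask of each medium. That makes twenty samples.
3. Profile total secreted protein against Man5GlcNAc2 to Man9GlcNAc2 standards. Expect mainly these cores, mostly bearing one galactofuranose, and read well past Man9.
4. Accept parental peaks that the mutant and blank lack and complementation restores. Verify them by mass spectrometry and mannosidase digestion.

Extra peaks in the *gpdA* strain alone indicate a working enzyme that the parent probably isn't expressing. That strain may overstate natural amounts.

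These conditions are unoptimised and rest on one strain background, so run a parental Sabouraud sample first.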